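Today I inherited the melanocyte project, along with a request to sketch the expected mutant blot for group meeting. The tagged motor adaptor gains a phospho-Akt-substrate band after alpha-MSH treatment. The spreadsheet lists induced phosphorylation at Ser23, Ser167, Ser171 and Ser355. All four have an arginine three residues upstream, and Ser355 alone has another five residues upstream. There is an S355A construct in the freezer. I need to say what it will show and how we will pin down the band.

A quick sketch with an empty S355A lane would overpredict the loss. The antibody can tolerate a missing −5 arginine, so I have four candidates. I will draw a persistent band, perhaps fainter, with no percentage attached. The evidence behind that expectation is thin, and only our own blot can supply a number.

First I will check what the mass spectrometry missed. Then I need all four singles and combinations up to the quadruple, each with and without hormone. I will normalize to recovered adaptor and divide each mutant's rise over basal by the wild-type rise.

Once a combination reaches background, I must check that it still binds its motor. That result would implicate the set, and restoring serines individually would tell me which are detected.

I must not cross off Ser355 just because its mutant still lights up. Each site needs confirming on endogenous protein with its own mutant-validated antibody. The kinase stays unnamed on my slide until we have tried PKA and Akt inhibitors alongside known substrates.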